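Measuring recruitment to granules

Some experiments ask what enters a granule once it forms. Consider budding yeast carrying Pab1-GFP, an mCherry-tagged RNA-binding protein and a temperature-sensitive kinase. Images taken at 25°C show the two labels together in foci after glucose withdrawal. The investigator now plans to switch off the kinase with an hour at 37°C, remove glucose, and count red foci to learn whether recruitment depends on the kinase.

Recruitment can be measured only if granules form, and an hour at 37°C can itself hinder their formation. Red foci might therefore disappear even if the kinase plays no part.

Instead, transfer mid-log cells into glucose medium already at 37°C for about 10 minutes. Follow with 10 minutes in equally warm glucose-free medium, then image at once. Process wild-type, fed and unshifted samples alongside.

Examine the green channel first. In wild type, the percentage of cells with foci, starved minus fed, should remain near its unshifted level. If it falls, make the hold shorter or cooler. Prolonged starvation is a poor remedy because granules may begin to disassemble within half an hour. Once that control passes, score blind the fraction of green foci containing red signal, and ask whether shifting lowers it more in the mutant.

These timings have limited support and need checking for each medium and marker. If recruitment persists, try an hour at a semi-permissive 33°C, and verify loss of kinase activity before declaring it dispensable.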